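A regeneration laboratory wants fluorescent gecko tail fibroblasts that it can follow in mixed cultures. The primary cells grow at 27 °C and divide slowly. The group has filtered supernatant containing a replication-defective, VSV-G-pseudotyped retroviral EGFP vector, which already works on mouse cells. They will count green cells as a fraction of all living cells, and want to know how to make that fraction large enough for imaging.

Start with what makes a cell stably green: the vector must enter, reverse-transcribe its genome and integrate. If successful events occur independently at rate r(T) during exposure time t, the labelled fraction is p = 1 − exp[−r(T)t]. With surviving fraction s(T,t), useful yield is proportional to s × p.

Infecting at the growth temperature protects s but neglects r. The vector derives from a mammalian virus and works poorly in cool cultures, perhaps because its enzymes need warmth, although that explanation is untested. Integration persists after cooling, so warmth is needed only temporarily. Infection temperature should therefore be chosen separately from growth temperature.

At biosafety level 2, give 40% confluent cells equal parts supernatant and medium with 4–8 µg/mL polybrene. Incubate at 37 °C for 12–20 hours, replace the medium and return them to 27 °C. Count on day three and again on days five to seven.

The evidence is limited and comes from turtles, so first compare 27, 30 and 37 °C at equal dose and duration, with vector-free controls. Keep whichever yields the most green gecko cells that resume dividing.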